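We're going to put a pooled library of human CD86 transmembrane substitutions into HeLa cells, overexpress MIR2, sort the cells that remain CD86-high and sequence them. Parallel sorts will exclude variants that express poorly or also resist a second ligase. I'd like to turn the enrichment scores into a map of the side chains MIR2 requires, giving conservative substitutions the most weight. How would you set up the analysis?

The usual analysis labels enriched positions as essential contacts, and here that overstates what the ligase needs. In HeLa cells, some conservative CD86 substitutions pass both of your filters and strongly resist MIR2, yet an all-valine segment is downregulated as well as wild type. Reading the mutants by sequencing does not change that.

Anchor your map with a construct in which all 19 residues between W248 and W268 are valine and the flanks are native. Run it individually beside wild type and a strongly enriched mutant, staining surface CD86 after two days with or without MIR2. A susceptible replacement means that none of the side chains it changed belongs on a list of requirements, however high the enrichment.

Native valines escape this test, so keep hits there in a separate group. An all-leucine segment, as yet untried, is the first option for examining them. Also widen the library by five residues outside the membrane and three inside, because MIR2 depends on extracellular D244.

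Present the scores as a map of substitutions that impair downregulation, with the polyvaline result beside it.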